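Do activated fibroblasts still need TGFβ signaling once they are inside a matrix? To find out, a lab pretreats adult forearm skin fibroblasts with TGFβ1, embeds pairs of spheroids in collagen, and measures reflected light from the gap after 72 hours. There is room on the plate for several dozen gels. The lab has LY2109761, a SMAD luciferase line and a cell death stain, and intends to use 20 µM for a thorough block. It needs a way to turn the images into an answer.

The design follows from how the signal arises.

1. Cells pull collagen into the gap, making it brighter. Average a fixed, cell-free region through each stack, and call the result C for vehicle and T for TGFβ1. The response available to inhibit is T − C, so first confirm that it clearly exceeds the noise.

2. At concentration x, the drug leaves a fraction r(x) of that response. It may also cause pulling of its own, a(x). Treating these as roughly additive, gels with ligand and drug read D(x) = C + r(x)(T − C) + a(x).

3. Observed inhibition is therefore I(x) = (T − D(x))/(T − C) = 1 − r(x) − a(x)/(T − C).

4. A value near zero now has two explanations. Either the receptor is dispensable, or the drug has replaced the pulling it removed. LY2109761 can do the latter: it suppresses remodeling around 2 µM, but at 20 µM can induce it through MEK–ERK. Luciferase is off and cells survive at both doses, so the intended experiment cannot choose between the explanations.

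5. Because r falls at lower concentrations than those at which a rises, varying x separates them. Use 0.25, 0.74, 2.2, 6.7 and 20 µM, added 90 minutes ahead of TGFβ1, with equal DMSO of at most 0.2%. Examine the individual points, since D may fall and climb again.

6. Omitting TGFβ1 leaves approximately C + a(x). Include such gels, above all at 20 µM. Any reproducible excess over C reveals stimulation by the drug.

7. The question is answered where both r and a are small. Take I at the lowest dose that silences SMAD and suppresses remodeling, with no rise in death or in phospho-ERK over total ERK.

8. A nontoxic dose of PD0325901 can test whether high-dose remodeling needs MEK. It cannot replace steps 5 and 6, because ligand-driven remodeling needs MEK too.

The drug's presumed second target is unknown, and the turning point is poorly mapped. Even 10 µM needs checking, and a change of cells or feeding schedule calls for a fresh series.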